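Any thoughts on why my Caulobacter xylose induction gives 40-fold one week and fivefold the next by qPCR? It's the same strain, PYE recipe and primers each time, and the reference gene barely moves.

My first suspect is the uninduced baseline, since a three-cycle shift in that small signal explains your whole eightfold swing. Compare reference-normalized Cq values across your existing runs, separately for induced and uninduced samples, to see which side moves.

1. If the uninduced value moves, look for genomic DNA, which inflates a rare transcript while barely affecting an abundant reference. No-RT controls should be at least five cycles later, so repeat the DNase treatment if they aren't. Use more cDNA if Cq values exceed about 32.

2. If those controls are clean, basal expression may really vary, through yeast extract differences or xylose carried over from a starter. Use one batch of PYE, and wash any xylose-grown cells twice.

3. If the induced value moves, suspect culture state or xylose depletion, since Caulobacter consumes the inducer. Keep starters exponential, induce at an OD660 near 0.3 with 0.3% filter-sterilized xylose, and sample at a fixed time, say 30 minutes.

4. If it still varies, check harvesting, because the message can decay within minutes once induction stops. Skip washes, spin briefly and freeze immediately.

Next time, split three independent cultures into induced and uninduced halves, and run saved cDNA from a good and a bad week on the same plate. If those old samples now agree, the variation came from the qPCR. If the cultures remain erratic, switch to defined M2G medium.

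If the baseline still wanders and you grow cells in plastic tubes, compare uninduced cultures in each tube lot with glass, matching fill and shaking. Some lots of plastic can raise a bacterial gene's basal expression, though this may not apply to the xylose promoter.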